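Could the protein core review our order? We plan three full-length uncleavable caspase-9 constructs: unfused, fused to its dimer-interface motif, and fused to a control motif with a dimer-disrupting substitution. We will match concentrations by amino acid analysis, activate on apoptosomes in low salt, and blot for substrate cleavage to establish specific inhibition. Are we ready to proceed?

Unequal yields often confound these comparisons, but your concentration matching covers that.

What concerns us is that your baseline assumes an impaired component does nothing. Given enough of it, poor performance still adds up. In neutrophil recordings, gluconate replaces chloride because it crosses anion channels poorly, yet a bath full of it carries enough current to distort small signals.

Your mutant motif is similarly plentiful where it counts, tethered next to an undamaged interface. In this assay it can inhibit completely, probably by continuing to bind, and you would mistake a specific block for a cloning artifact. The uncleavable form's stronger self-association may actually favour capping.

Please add a scrambled tail as your negative control, or substitute it for the point mutant if funds are short. Preserve the linker and composition while taking the key contacts out of register. Run all constructs together in your apoptosome buffer, looking for native-tail inhibition with the scramble matching unfused enzyme. Should the scramble inhibit, ask us for a second scramble and a linker-only construct.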